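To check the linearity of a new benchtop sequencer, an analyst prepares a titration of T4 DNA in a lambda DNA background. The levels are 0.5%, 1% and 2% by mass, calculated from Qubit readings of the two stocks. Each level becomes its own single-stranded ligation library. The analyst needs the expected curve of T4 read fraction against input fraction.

Let p be the nominal fraction. Qubit apparently under-reads T4's glucosylated, hydroxymethylated DNA by a factor k, near 3, so actual masses stand as kp to 1 − p. Single-stranded ligation roughly preserves those proportions, whereas multiple displacement amplification would nearly erase T4. Therefore:

Read fraction ≈ kp/(kp + 1 − p).

Thus 2% becomes about 6%. At small p, expect a slope of roughly two to three and a half, so demanding a slope of one would wrongly fault the sequencer. Since k is approximate, measure it as clean T4's absorbance-to-Qubit concentration ratio over lambda's.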